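## Lead retention can mimic aptamer recognition

A metal-extraction cartridge can hold its target whether or not its DNA is an aptamer. With G-quadruplex lead aptamers on Sepharose, loading in 30 mM HEPES, 50 mM MES or 10 mM NaCl retains lead without separating it from cadmium and cobalt, and control DNA retains lead too. Some potassium-containing saline buffers reject those competitors yet still hold lead on control DNA.

If you borrow a sensor buffer or minimise salts to avoid competition, you risk mistaking background binding for recognition, even when the separation looks clean.

## Load and wash in magnesium chloride alone

Use 5 mM MgCl₂ at pH 6.0, keeping conditioning, sample and wash solutions at 4 °C. For 30 mg of sorbent:

1. Condition with 5 mL.
2. Load 1 mL of sample in this medium.
3. Wash with five 1 mL portions. One portion distinguishes aptamer from control less well.
4. Elute at room temperature with three 250 µL portions of 1 mM EDTA, pH 6.0, stopping the flow for seven minutes each. Pausing and warming both speed release. Cold elution without pauses takes about 5 mL.

Room-temperature loading and washing might lose lead, so compare recoveries before switching.

In clean solution, the aptamer returns about 80% of the lead and control DNA about 10%. Cadmium, cobalt, nickel and zinc wash out. Copper binds both sorbents and elutes with lead.

Magnesium possibly occupies nonspecific sites on the DNA and support, or stabilises the aptamer's fold. Alternatively, any weakly binding divalent salt might suppress background arising mainly from the support.

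## Other buffers, samples and supports

Simply including magnesium is not enough: a Tris, sodium and potassium buffer at pH 7.4 containing 5 mM MgCl₂ still holds lead on control DNA. Not every dilute monovalent salt hides recognition. Sodium acetate plus sodium perchlorate, 10 mM each, favours the aptamer over the control without fully rejecting cadmium and cobalt.

Recovery largely holds in tap water and digested, diluted serum but falls to about 60% in river water. Competitor rejection and low control binding are established only in clean solution. For other aptamers, metals or supports, screen media against both competing ions and control DNA.

## Decide with a control cartridge

Spike 1 mL of your sample, adjusted to the magnesium medium, with 30 ng each of lead and likely interferents. Run it alongside unspiked sample on aptamer and poly-T control cartridges, measuring metals in the flow-through, wash and eluate. Adopt the method if the aptamer returns about 70–80% of added lead while eluted interferents and control lead stay below about 15%; otherwise, adjust the wash or rescreen the medium.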